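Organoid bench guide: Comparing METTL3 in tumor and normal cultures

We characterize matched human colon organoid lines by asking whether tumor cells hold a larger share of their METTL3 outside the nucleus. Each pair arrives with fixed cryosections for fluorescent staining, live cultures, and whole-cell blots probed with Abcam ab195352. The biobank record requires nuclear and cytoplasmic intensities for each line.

1. Choose Proteintech 15073-1-AP for sections. Reusing ab195352 could make every line look exclusively nuclear, because it largely misses cytoplasmic METTL3 in immunofluorescence despite passing knockdown tests and blotting both pools.

2. Optimize dilution against METTL3-depleted material in both compartments, since background can imitate cytoplasmic staining.

3. Process a positive control identically to demonstrate cytoplasmic sensitivity. Try breast cancer cells exposed for 24 hours to 5 mM aspirin plus 3 mM nicotinamide.

4. Blot whole-cell, nuclear and cytoplasmic lysates from each culture for METTL3 and purity markers. The antibody evidence comes from one laboratory and may not transfer to organoids, so check every lot and line.

5. Where possible, express tagged METTL3 in depleted cells. Matching tag and antibody patterns support detection under your fixation.

6. After the control passes, record each cell's background-subtracted compartment means and divide nuclear by cytoplasmic. Differences between lines should follow the fractionation trend. If they do not, question the staining.

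7. Rely on fraction blots if you have only ab195352, because its images cannot be corrected.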